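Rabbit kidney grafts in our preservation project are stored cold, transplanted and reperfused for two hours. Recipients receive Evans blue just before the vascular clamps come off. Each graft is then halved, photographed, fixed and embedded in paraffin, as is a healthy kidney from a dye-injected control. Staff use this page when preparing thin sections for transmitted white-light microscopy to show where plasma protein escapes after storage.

1. Judge overall leak from the photographs, because bulk tissue shows the dye well.
2. Locate leak by immunostaining with an antibody validated for rabbit albumin. Even intensely blue grafts may show no escaped dye in thin sections.
3. Score tubules with stained lumens or diffuse cytoplasmic staining, since vessel contents and small droplets are normal.
4. Read blue red cells on an unstained serial section as reperfusing blood, because they arrived after injection.
5. Compare both slides in your first grafts, since this guidance rests on limited observations in rats.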